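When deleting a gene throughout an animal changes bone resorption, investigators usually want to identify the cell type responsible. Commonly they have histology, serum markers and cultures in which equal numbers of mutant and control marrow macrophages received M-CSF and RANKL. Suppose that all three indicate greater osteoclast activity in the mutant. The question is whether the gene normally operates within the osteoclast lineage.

Remove the gene after the cells have left the animal. Marrow taken from an established knockout has been exposed to altered neighbours and circulating factors, which may change the responsiveness or proportions of its precursors. These changes can survive plating and generate the full phenotype. Agreement between such cultures and histology should therefore never be offered as evidence of cell autonomy.

Use tamoxifen-naive floxed CreERt2 donors and Cre-negative littermates. Expose matched portions of their macrophages to vehicle or 4-hydroxytamoxifen, initially 300 nM for 72 hours, and verify target loss directly. Then assay osteoclast number, secreted TRAP and mineral resorption, including submaximal RANKL and RANKL-free controls. The intrinsic effect is the response to treatment in Cre-positive cells less the response in Cre-negative cells.

Judge its confidence interval against the original phenotype. Recovery of that phenotype supports action within the lineage, whereas its clear absence favours other cells, which lineage-restricted deletion can locate. The assay can miss functions in earlier progenitors or those needing signals found only in vivo. The frequency of carry-over across genes remains unknown.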